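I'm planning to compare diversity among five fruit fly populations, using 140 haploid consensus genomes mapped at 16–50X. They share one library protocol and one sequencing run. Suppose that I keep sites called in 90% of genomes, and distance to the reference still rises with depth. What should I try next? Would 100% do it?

A batch effect is the natural suspect, but one protocol and one run make that unlikely. Look instead at your wish to clean harder. If cleaning preferentially removes what you're measuring, more of it increases the error. Rinsing seedling roots shears off thick bacterial biofilms, making excellent colonizers look ordinary.

Here it's the variable sites that come off most easily, because divergent reads map badly. At 100%, one failed call deletes a site for everyone, so your populations would look too uniform.

The trend might fade, but you could lose most of the variation and be left with reference-like sequence. Drop the completeness rule, and set a minimum genome depth where your curve flattens. In flies, 25X is a rough guide. Above that, divide each pair's differences by all sites called in both. For populations lacking two deep genomes, report diversity relative to equally shallow genomes from a well-sampled population.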